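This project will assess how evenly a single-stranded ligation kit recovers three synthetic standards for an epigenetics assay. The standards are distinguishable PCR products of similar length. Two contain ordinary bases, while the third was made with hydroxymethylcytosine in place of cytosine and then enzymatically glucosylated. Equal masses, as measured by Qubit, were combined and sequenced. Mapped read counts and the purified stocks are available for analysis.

Equal thirds will not serve as the baseline, because Qubit appears to under-read similarly modified T4 DNA about threefold. Ligation recovers such DNA fairly well, unlike multiple displacement amplification, which largely loses it.

We will calculate k as the glucosylated stock's absorbance-to-Qubit concentration ratio divided by that of the ordinary stocks. Its expected read share will be k/(k + 2), or 60% when k is 3. A matching excess will be attributed to quantification. We will measure k directly because the T4 value is approximate and may not transfer to these products.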